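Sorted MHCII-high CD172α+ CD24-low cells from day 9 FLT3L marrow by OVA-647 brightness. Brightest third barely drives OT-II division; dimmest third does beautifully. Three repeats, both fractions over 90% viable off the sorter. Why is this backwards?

My best bet is that sorting on OVA uptake enriched for cDC2 precursors and left the real cDC2s in the dim fraction. Brightness reports capture and retained dye, which need not track presentation.

1. CD115+ CX3CR1+ precursors are sharing your gate. In FLT3L cultures they can fill about half of it, and they take up OVA avidly but prime naive T cells poorly. They are DC-lineage cells, so excluding monocytes or macrophages may not remove them. Sort CD11c+ B220-negative cells in your gate that lack both CD115 and CX3CR1, keeping double-positives as a comparator. Harvest gently, leaving adherent cells behind.

2. You have split cDC2s by maturity. Spontaneously matured cells take up less antigen but costimulate much better. Split the double-negatives by CD83, or give both fractions 0.5 to 1 µM CpG overnight after the pulse.

3. The bright cells degrade OVA without presenting it efficiently. This is less likely on its own, and CpG during the pulse may help.

The quickest test is to stain one OVA-pulsed culture for CD115, CX3CR1 and CD83, then compare the thirds. Use fluorescence-minus-one controls and stain cold, since CD115 is labile. Mostly CD115+ CX3CR1+ bright cells support the first explanation. If both fractions are double-negative and the dim one holds the CD83+ cells, it is the second. CD64, CD88 and MerTK can flag stray macrophages. Don't rely on F4/80 or CD11b, since cDC2s can express both.

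At the next sort, pulse some of each fraction with OVA 323-339 peptide at 0.01, 0.1 and 1 µg/mL, then wash. Plate 5,000 to 10,000 with 50,000 labelled naive OT-IIs and read at 72 hours. If the gap closes even at low doses, processing is the problem, whereas a persistent gap points to identity or maturity. Check an APC-only well the next morning too, because precursors survive poorly and viability off the sorter misses overnight death.

If the cleaned gate yields too few cells, harvest on day 8 when survival is limiting, or use splenic cDC2s. To study antigen dose itself, titrate OVA on one purified population, which avoids selecting different cell types.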